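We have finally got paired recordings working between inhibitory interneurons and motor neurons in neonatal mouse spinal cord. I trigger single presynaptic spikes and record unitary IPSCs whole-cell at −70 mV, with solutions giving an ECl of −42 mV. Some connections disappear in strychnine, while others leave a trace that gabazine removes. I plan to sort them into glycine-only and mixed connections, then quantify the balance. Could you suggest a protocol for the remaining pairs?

Sorting on those traces could label mixed connections as glycine-only. An open channel passes no net current at reversal, and inhibitory reversals can fall as much as 30 mV below the calculated value despite whole-cell dialysis. GABA-A and glycine can also differ by 10–15 mV, leaving one visible while the other vanishes.

For every pair, trigger spikes while stepping the motor neuron through −105 to +15 mV in random order, with caesium and QX-314 in the postsynaptic pipette only. Repeat under strychnine, then confirm full block by adding gabazine.

Average baseline-subtracted responses, including failures, over a constant window. Adjust voltages for junction potential and the uncompensated series resistance drop. Fit splines, treating the resistant curve as GABA and its difference from control as glycine. Use their slopes at −60 mV to calculate g_GABA/(g_GABA + g_gly), and classify from that.

For short-lived pairs, current ratios at +10 to +40 mV are a reasonable fallback, though they may modestly favour GABA. Experience differs among labs, so establish whether your own reversals separate.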